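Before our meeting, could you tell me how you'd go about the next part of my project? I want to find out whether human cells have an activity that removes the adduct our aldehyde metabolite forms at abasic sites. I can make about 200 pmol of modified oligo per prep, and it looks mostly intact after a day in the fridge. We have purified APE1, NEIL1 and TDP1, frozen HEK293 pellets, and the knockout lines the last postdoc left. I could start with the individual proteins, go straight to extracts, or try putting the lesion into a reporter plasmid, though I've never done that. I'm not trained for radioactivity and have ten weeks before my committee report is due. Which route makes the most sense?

I'd go straight to extracts with a fluorescently labelled oligo, because they test whether cells have an activity without your having to guess the enzyme. At 0.1 to 0.2 pmol per reaction, one prep goes a long way.

- In weeks 1 and 2, check stability in reaction buffer at 37°C and through your gel workup, since surviving the fridge is a mild test. An adduct that falls off leaves an abasic site whose cleavage looks like repair.
- In weeks 3 to 5, incubate 10 nM duplex with 1 to 20 µg of extract in 20 µl for 5 to 60 minutes, with magnesium or with EDTA, and run denaturing gels. Include buffer-only, heated-extract, undamaged and plain abasic controls. Terminal phosphorothioates will limit degradation.
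- In weeks 6 to 8, test the relevant knockouts against their parental line, adding purified protein back to confirm any loss. Thaw and verify those lines now.

That leaves two weeks for repeats and writing. Run the three purified proteins alongside the first extracts, as they provide product markers and a fallback result if the extracts are negative or too messy. Before calling APE1 or an extract inactive, also try 0.1 mM MgCl2 at pH 6.8, allowing for any EDTA carried over. Standard high-magnesium buffer suppresses APE1 incision of peptide adducts at abasic sites, and might do the same with yours. Incision alone doesn't prove removal, so check the product by mass spectrometry if you can. I'd leave the reporter until after the report, since building it could take all ten weeks.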